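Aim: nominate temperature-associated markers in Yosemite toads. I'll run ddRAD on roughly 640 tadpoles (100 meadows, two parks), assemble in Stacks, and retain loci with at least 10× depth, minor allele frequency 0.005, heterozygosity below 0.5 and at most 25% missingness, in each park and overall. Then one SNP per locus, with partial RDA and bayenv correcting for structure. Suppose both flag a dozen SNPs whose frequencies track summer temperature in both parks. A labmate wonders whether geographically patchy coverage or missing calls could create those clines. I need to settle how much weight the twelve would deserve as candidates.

I start with what patchy coverage would have to do to create these clines. Low depth can make heterozygotes look homozygous, but at ten reads the chance of sampling only one of two balanced alleles is about 0.2%. Provided the threshold applies to individual calls, that is far too small. Randomly missing calls mainly add noise. To produce the result, errors would have to favour one allele, track temperature, survive structure correction and repeat in both parks. Filtering within each park does not exclude local gaps, but it does prevent good coverage in one park from concealing poor coverage in the other.

Restriction-site dropout is the more credible version, because it is allele-specific and both methods would inherit the same miscalls. Yet the missingness limit removes the worst cases, and the null allele would itself need to follow temperature in both parks. I can imagine that affecting an occasional locus, but it is an unlikely explanation for twelve.

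I also consider the sampling, since roughly six tadpoles per meadow may include siblings and the frequency cutoff admits alleles with only six or seven copies. One family could make a rare allele look interesting. It could hardly produce a consistent trend across many meadows in two parks, however, so that agreement counts for more than agreement between two methods using the same data.

I would treat the twelve as credible temperature-associated candidates, worth reporting and following up. To answer the labmate, I would plot each SNP's depth and missingness against temperature and sequencing batch, and inspect heterozygote deficits and the number of meadows carrying the allele. I expect most to hold up. They would remain nominations, since a marker may only be linked to a selected site, and summer temperature may stand in for elevation or another correlated condition.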